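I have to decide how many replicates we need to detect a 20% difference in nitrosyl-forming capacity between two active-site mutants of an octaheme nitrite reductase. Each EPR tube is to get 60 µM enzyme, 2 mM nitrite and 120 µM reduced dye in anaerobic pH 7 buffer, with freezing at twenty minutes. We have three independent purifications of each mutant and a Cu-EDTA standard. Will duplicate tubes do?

Before estimating scatter, I should ask whether these tubes reach an endpoint. The thing being counted may fall apart, and there is only enough reagent to make it twice at most. Under those terms, the amount present reflects how fast it forms, how fast it decays and when the supply gives out. Replicates will reproduce that shortfall faithfully.

Variants of the five-heme enzyme can lose NO until the dye is drained, ending up at half occupancy or below. Some also need over an hour to build the nitrosyl, apparently because proximal ligand loss paces the reduction. For our octaheme proteins this is only a suspicion. Still, the leakier or slower mutant would seem to have fewer competent sites, and the bias could dwarf 20%.

A pilot comes first, with excess NO donor added after reduction to force any dissociation back. For each mutant I'll scale the mixture to 10 µM enzyme in a capped 1 mm cuvette, add 30 equivalents of DEANO at 30 minutes, and follow the heme bands until they stop changing. At full concentration I'll freeze one tube before donor, and another after 1.8 mM DEANO and an hour capped, extending that if the cuvette says so. A large gain with similar line shape would show that the original recipe undercounts. In that case I'll adopt the donor step for both mutants, measure the spread across the three purifications, and set the replicate number from that spread.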